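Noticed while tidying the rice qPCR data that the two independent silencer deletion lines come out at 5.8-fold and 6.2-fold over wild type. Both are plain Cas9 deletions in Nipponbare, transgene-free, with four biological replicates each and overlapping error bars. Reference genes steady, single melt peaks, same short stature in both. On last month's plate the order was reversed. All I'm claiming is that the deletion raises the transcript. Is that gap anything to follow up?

No, that gap needs no follow-up. The difference between 5.8-fold and 6.2-fold is about 7%, or roughly a tenth of a PCR cycle, which is well within ordinary qPCR variation. The order reversing last month is just what you'd expect from two lines with essentially the same expression.

Your claim rests on each line differing from wild type, and two independent deletions giving about sixfold, with steady reference genes, support it well. Show the lines separately with their individual biological replicates, and run the comparisons with wild type on the ΔCt values. You can then write that deleting the silencer raised transcript abundance approximately sixfold in two independent lines.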